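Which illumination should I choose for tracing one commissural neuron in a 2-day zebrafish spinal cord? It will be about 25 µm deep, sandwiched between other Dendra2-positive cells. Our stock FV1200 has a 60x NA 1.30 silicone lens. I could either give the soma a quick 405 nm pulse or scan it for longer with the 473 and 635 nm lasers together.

Try the two lasers together. A 405 nm pulse can redden cells above and below, adding their axons to your tracing, while blue plus red can mark just one. With your lens, the zone in shallow gel is about a third as thick, widening with depth. Use 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample, scanning a 4–5 µm circle for several seconds to a minute. In a spare fish, compare side views from both methods at equal, unsaturated red brightness. Adopt the pair if it alone leaves neighbors clean.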